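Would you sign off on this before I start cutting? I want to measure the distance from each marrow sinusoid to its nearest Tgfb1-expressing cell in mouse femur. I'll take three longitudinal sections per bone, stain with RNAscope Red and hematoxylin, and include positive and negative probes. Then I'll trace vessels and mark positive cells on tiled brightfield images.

A nearest-neighbour distance depends on finding all the candidates, including the inconspicuous ones. If clutter hides those, you measure straight past them to the next prominent object, and distances are biased upwards.

Your clutter is the mass of dark nuclei in small marrow cells. You would often pass over an expressing cell beside the vessel and measure to a megakaryocyte, so your map would largely describe where megakaryocytes sit.

I'd sign off with one addition. Because brightfield conceals red dots in this tissue, collect the same tiles through a TRITC/Cy3 filter, where the red product fluoresces. Keep tracing vessels in brightfield, but decide which cells are positive from the overlaid fluorescence, judged against your negative probe at the same exposure. Red cells in the sinusoids will autofluoresce, so accept only distinct dots that are absent from the green channel.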